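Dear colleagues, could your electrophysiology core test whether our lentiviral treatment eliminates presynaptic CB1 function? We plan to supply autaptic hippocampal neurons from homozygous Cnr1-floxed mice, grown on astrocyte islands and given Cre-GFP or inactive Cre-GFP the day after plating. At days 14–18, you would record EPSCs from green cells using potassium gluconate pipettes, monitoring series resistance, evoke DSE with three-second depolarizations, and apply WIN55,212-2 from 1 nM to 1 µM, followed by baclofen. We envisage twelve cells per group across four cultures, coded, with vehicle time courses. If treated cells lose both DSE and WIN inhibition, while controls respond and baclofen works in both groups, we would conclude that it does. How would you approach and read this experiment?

The readout depends on CB1 at terminals belonging to the recorded neuron, and an autaptic island makes that link unusually direct. On a single-neuron island, the green cell supplies both sides of the synapse, so untransduced neighbours cannot contribute terminals with intact receptors. Astrocytes might retain CB1, but any resulting inhibition would make the deletion look incomplete, which is the conservative direction.

Receptor made before recombination could linger, and GFP alone does not prove that both alleles have been excised. However, roughly two weeks separate infection from recording, with most synapses forming during that interval. Surviving functional receptor should also reveal itself as a response at the upper WIN concentrations.

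DSE could disappear for other reasons, including impaired calcium entry or washout of the machinery that makes 2-AG. WIN bypasses endocannabinoid production, and the inactive Cre cells experience the same dialysis. Cre toxicity or a general failure of Gi/o signalling could remove both responses, but preserved baclofen inhibition would argue strongly against either, because GABA-B receptors use much the same downstream pathway.

WIN is lipophilic, sticks to tubing and washes out slowly. Adsorption could shift its apparent potency, but responding controls would show that enough reached the cells. Lingering WIN could partly occlude baclofen in controls, which matters little because baclofen need only work, without matching in size between groups. DSE is measured before the agonist is applied, and the vehicle time courses and series resistance monitoring address rundown. Direct calcium channel effects of WIN are mainly a concern above the proposed range.

None of these risks warrants a change, so the experiment should go ahead as planned. The stated pattern would support, with high confidence, the conclusion that treatment eliminates detectable presynaptic CB1 function in transduced excitatory neurons under these culture conditions.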